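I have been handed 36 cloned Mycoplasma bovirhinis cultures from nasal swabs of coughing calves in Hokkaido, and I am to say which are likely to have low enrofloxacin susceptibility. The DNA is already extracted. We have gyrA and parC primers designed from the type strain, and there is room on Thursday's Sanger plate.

Those two pairs won't be enough. Most Japanese isolates surveyed carry a divergent homolog, parC′, usually beside parC, and the Ser80 substitution often sits only there. Ordinary parC would still read as clean wild type, so I could miss about half the mutants without noticing. I'll design parC′ primers from field genomes and sequence gyrA, parC and parC′ separately for every culture. I'll call low susceptibility when GyrA Ser83 is substituted along with Ser80 in either homolog (E. coli numbering). The link is only an association, so I'll check some calls against minimum inhibitory concentrations.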